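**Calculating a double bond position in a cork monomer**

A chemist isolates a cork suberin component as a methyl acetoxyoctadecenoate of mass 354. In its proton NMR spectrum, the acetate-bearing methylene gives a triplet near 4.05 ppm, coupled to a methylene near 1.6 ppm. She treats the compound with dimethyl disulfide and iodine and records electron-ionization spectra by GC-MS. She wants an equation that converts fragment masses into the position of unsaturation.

The diagnostic ions originate when an alkene gains two methylthio groups and the ionized adduct splits between the carbons carrying them. Each fragment thus weighs one side of the original double bond.

This reasoning requires simple addition. An acetate on a carbon adjoining the alkene mostly undergoes substitution, producing two unsaturated thioethers 12 mass units lighter than the parent. Here, the NMR places the acetate on a terminal methylene with a saturated neighbor. It is not allylic, and the usual derivation holds.

1. Addition contributes 94, so the molecular mass becomes 448.
2. Let the double bond join carbons n and n + 1, counting from the carboxyl carbon.
3. The methyl ester fragment contains the ester group (59), n − 2 methylenes (14 each), and a methine bearing methylthio (60). Its mass is therefore A = 14n + 91.
4. Rearranging gives n = (A − 91)/14, and the complementary ion is 448 − A.

She can recognize A by its loss of methanol and its partner by loss of acetic acid. A 9-ene, for example, would give 217 and 231, accompanied by 185 and 171. She can report the calculated position directly.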